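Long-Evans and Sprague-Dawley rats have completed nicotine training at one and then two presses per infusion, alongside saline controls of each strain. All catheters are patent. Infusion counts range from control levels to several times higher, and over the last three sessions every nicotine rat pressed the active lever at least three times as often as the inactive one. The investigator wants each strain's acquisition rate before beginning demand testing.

Classifying after training can wrongly discard rats that take substantial drug without discriminating. With R presses, active fraction p, and ratio F, infusions are roughly pR/F. At small F, even p = 1/2 can supply plenty, so such rats deserve reassessment at higher ratios.

Here, however, every rat has p ≥ 3/4, above the 2/3 that a 2:1 preference requires. Nobody fails discrimination, so ordinary classification holds. Count and advance rats whose three-session mean infusions exceed the upper 95% confidence limit of their strain's saline mean, and record the rest as non-acquirers.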